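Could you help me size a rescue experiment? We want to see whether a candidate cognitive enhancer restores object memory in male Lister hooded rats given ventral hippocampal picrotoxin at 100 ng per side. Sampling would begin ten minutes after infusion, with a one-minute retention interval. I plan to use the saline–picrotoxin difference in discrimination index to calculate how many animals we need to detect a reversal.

First establish what you would be reversing. Even without aversive stress, 100 ng reduces sample exploration and can produce shakes in most of these rats, with occasional seizures. The gap in scores may reflect those effects or damaged recognition, so a compound that merely suppressed seizures might pass for a memory enhancer.

1. Pilot picrotoxin against saline yourself, as outcomes vary by laboratory. Record signs for 30 minutes, sampling, line crossings, time at each object and (novel − familiar)/(novel + familiar).

2. If signs or reduced sampling appear, see whether a lower dose with matched sampling removes them. An impairment that outlasts both, without hyperactivity, is probably a real one.

3. If you will claim that the task is hippocampal, include counterbalanced dorsal muscimol. At 500 ng per side, it reduces preference even at your short interval.

Base the power calculation on the variability and the fraction of the deficit you hope to reverse at a dose that passes these checks. If none passes, define the endpoint as novelty preference, name the confounds and drop the memory claim.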